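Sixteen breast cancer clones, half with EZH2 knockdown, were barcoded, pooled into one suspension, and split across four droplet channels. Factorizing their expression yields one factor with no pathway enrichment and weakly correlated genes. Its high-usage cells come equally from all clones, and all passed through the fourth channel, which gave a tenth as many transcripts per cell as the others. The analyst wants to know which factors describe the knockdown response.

Observed counts reflect a cell's expression multiplied by its capture efficiency, plus sampling noise. If a perturbation makes cells derepress different genes, expression itself scatters, and an incoherent factor can represent biological variability worth testing against shuffled data.

Aliquots of one suspension share the same biology, so such variability would appear in every channel. This factor occupies only the shallow channel and ignores genotype. It therefore arises from measurement. Treat it as technical, remove the failed channel, refit, and compare clone-level usage between knockdown and control as usual.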